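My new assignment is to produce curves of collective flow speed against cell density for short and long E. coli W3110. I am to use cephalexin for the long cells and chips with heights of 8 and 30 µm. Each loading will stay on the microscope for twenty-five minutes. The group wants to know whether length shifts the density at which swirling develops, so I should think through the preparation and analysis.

These curves come from software that follows patches of image texture between frames. It returns velocities whether a patch holds free swimmers or cells glued together. That matters because cephalexin can cause a large rise in clumping in wild-type W3110. With the parent, I could get two tidy curves and be unable to separate length from adhesion.

So I'll start both lengths in Δflu. It lacks Antigen 43, which mediates this strain's everyday clumping. Untreated, it has much the same collective motion as the parent, and it swims normally when elongated. I'm choosing it because it has worked for this job. Whether the drug's extra clumping involves Antigen 43 is untested, and an altered envelope or a little lysis could also explain it.

First, I'll grow two flasks in tryptone broth at 34 °C to an OD600 of 0.7, adding 0.01% cephalexin to one an hour before harvest. Mean lengths should be about 2 and 4 µm.

Second, I'll wash them identically, measure the cells and confirm swimming. Volume fraction is number density times mean cell volume, so a matched long-cell sample needs roughly half as many cells.

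Third comes the check I can't skip, however well they swim. I'll match both at my highest volume fraction and examine them over the entire twenty-five minutes. I'll count clusters whose members stay attached, leaving out swirls that form and dissolve.

Fourth, if either sample clumps, I'll try removing debris or elongating without cephalexin, then recheck dispersal and swimming. Finding clumps would tell me to hold off, without telling me what made them.

Finally, I'll film the density series and compare lengths within each channel height. At 30 µm, the long-cell curve should rise more slowly, while at 8 µm the curves should coincide. If both suspensions stay dispersed, I'll report the slower rise as an effect of length.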